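Dear colleague,

A hasty reader of platelet results might decide that calcium suppresses clumping. In freshly drawn citrated blood, the response to the activator TRAP does look lower with calcium than with plain saline. After half an hour's rest it is higher, for unknown reasons. The waiting time picks the winner.

Lung cultures can mislead too. Primary alveolar cells need supporting fibroblasts, but giving these to stem-cell-derived cells erodes their identity and understates the resemblance. The mechanisms need not be related for both comparisons to hinge on a condition applied equally to everyone.

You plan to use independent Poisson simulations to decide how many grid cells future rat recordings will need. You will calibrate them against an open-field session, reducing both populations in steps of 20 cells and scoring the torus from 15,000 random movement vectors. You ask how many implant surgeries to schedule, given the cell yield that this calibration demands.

That schedule rests on passing a model and the real thing through one procedure. If it suits only one, a cost of the procedure gets mistaken for a weakness of the other.

Your draw acts like the waiting time or the fibroblasts, and the recording is what suffers. Real cells will seem to need larger populations than they do, and you could book unnecessary surgeries.

Random time points largely lose the recorded torus, which shows in the most active vectors. Non-oscillating Poisson cells do the reverse, probably because their high activity is chance while the recording's marks oscillation peaks. The lung remedy of separate conditions isn't enough here, since the reversal itself needs measuring. At each cell count, run both rules on both datasets as your main analysis, with 15,000 vectors each. Add a control whose rates share one oscillation, check that it responds like the recording, and repeat about 20 times before booking anything.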